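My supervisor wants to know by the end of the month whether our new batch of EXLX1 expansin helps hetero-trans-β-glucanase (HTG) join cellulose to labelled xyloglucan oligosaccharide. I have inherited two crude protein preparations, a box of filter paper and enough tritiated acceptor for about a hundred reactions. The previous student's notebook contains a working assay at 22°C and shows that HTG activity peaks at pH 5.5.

Simply adding expansin to the inherited assay is tempting, but HTG's peak is where the benefit can go missing. Perhaps HTG loosens cellulose well enough by itself there, though that is untested. I should expect more help at 4.5 and some at 6–6.8. With so little evidence behind that expectation, I need to map this batch myself.

I will cross four pH values (4.5, 5.5, 6.0 and 6.8) with expansin or matched buffer, on both plain and NaOH-pretreated paper. Triplicates make 48 tubes, plus inactivated-enzyme blanks. First come pH readings on mock mixtures and a pilot out to 24 hours to find conditions that are linear everywhere.

Each 20 mg paper gets 20 µL holding 0.4 µg expansin or buffer, then 10 µL holding HTG, 1 kBq acceptor, 0.45 M succinate and 0.1% albumin. Afterwards I will stop with formic acid, wash in alkali, rinse, dry and count.

I will plot the blank-corrected rate ratio and rate difference against pH, saving spare acceptor for specificity controls wherever the response is clearest.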